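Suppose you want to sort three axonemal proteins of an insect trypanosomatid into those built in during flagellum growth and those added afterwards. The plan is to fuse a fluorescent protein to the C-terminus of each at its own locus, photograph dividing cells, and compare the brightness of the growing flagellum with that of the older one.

1. Make an N-terminal line for each protein too, keeping its native 3′ untranslated region. In procyclic *Trypanosoma brucei*, two related proteins of the ponticuli, bridges inside mature doublet microtubules, favour the old flagellum with N-terminal mNeonGreen, and C-terminal tagging disrupts that preference. Your C-terminal fusions may likewise conceal late addition.

2. Put the same fast-maturing fluorophore, such as mNeonGreen, in every line. A slow one can leave freshly incorporated protein dark at either terminus.

3. In each dividing cell, subtract background and divide each flagellum's signal by its length, so that short and long flagella are comparable.

4. Plot the new-to-old ratio against new flagellum length, which orders the cells by growth. Values near one in both lines support entry during growth, while low values in both support late addition once slow maturation is excluded.

5. Classify the proteins whose lines agree. An N-terminal tag could also shift timing, so leave the others unassigned until you have examined untagged cells with an antibody or by electron microscopy of the structure.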